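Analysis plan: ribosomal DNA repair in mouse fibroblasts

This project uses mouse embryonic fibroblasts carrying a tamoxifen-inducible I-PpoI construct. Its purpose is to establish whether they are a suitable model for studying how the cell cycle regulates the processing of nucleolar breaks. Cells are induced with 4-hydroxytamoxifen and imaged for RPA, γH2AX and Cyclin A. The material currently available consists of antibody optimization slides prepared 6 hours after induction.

**Sampling.** We will fix at 0, 1, 2, 4 and 6 hours, extending the series if induction is slow. In human cells given I-PpoI mRNA, resection is largely limited to S/G2 for 2 hours and reaches G1 from about 4 hours. Our optimization slides could therefore conceal regulation. Those timings may not transfer to mouse cells or inducible enzyme.

**Primary comparison.** We will compare Cyclin A classes at the earliest sample with clear, comparable γH2AX in both and RPA above background in S/G2.

**Outcome.** For each class and time, we will plot the number of damaged cells with RPA foci in or bordering nucleoli, divided by the number of damaged cells. An inactive nuclease construct will define positivity. Attribution to resection will require sensitivity to MRE11 inhibition and accompanying RPA2 Ser4/Ser8 phosphorylation.

**Secondary outcome.** Late G1 signal will be reported separately as a response to extended nuclease exposure and will not overturn an early difference. We will leave its cause open, because this design cannot separate persistent recutting from slow processing.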